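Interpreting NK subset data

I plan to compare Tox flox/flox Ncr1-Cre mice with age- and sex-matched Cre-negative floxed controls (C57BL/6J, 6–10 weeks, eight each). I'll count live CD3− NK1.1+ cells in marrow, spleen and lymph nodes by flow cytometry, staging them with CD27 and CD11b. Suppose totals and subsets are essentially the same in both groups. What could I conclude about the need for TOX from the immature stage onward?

Let's ask whether anything we do could hide a real difference. First, Cre has to remove TOX. Ncr1-Cre switches on around the immature stage and generally deletes efficiently in NK cells. The earliest NK1.1+ cells may retain protein, but escapees would have to refill nearly the whole compartment to give normal numbers and subsets everywhere. That is unlikely, and checking deletion in sorted cells would settle it. A knock-in Cre can also lower NKp46, but we aren't gating on that.

Next, we consider handling. Dissociation and red-cell lysis can cost us cells, and nucleotides released from damaged tissue can trigger CD27 shedding. With cold, matched processing, these effects should be modest and shared, and they would hardly cancel a genuine maturation block. Our gate also admits ILC1s, but they are too few, particularly in spleen, to conceal a substantial NK loss.

So, with deletion confirmed, we can conclude that TOX is largely dispensable for maintaining NK numbers and for CD27/CD11b maturation once Ncr1 is expressed, in these tissues at steady state. Its known developmental requirement would then lie earlier. We haven't tested killing, cytokine production or responses to infection.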